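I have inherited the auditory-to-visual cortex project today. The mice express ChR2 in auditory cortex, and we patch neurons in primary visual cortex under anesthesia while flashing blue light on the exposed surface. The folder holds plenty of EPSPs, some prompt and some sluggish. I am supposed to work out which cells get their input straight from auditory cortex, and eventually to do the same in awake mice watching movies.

These traces arise by two routes: lit axons release onto my cell, or they fire other neurons that relay the signal. Only the relay has to involve spikes. With strong light in vivo, direct release survives TTX, presumably because ChR2 depolarizes the terminals enough. So the slice habit of adding 4-AP would just put a convulsant on the brain.

I'll take baselines with 2 ms flashes at 20 mW in a 400 µm spot, then apply 1 mM TTX alone to the surface. A micromolar dose might spare deep relays. When current steps stop producing spikes, I'll flash again and call any remaining EPSP direct, provided histology shows no local ChR2-positive somata.

About 15 cells should tell me which baseline latency divides survivors from the rest, probably around 5 ms. That cutoff can sort the awake recordings without drugs, at the same light settings. The evidence comes from motor cortex, so I need to see the separation here myself. If the latencies overlap much, I'll stay with TTX.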